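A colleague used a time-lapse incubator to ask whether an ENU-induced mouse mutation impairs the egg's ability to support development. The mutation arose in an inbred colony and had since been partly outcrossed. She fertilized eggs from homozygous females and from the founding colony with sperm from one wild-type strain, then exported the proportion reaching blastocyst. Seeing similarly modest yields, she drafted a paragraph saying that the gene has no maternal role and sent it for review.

The conclusion is premature, because the founding colony may have an egg defect of its own. Embryos that never cleave and embryos that falter later both lower blastocyst yield.

Add heterozygous sisters, using the same sperm source. Keep the founding colony too, since sisters can mask recessive background defects and overstate the mutation's effect. Compare these controls first. If they disagree, yield alone cannot answer the question.

Then read cleavage stage from the recordings at fixed times after insemination. Fit an ordinal logistic model with maternal genotype and time, allowing for repeated readings and shared mothers. Test the three pairwise P values, lowest first, against 0.0167, 0.025 and 0.05 until one fails. Locate the background arrest from the controls, exclude that class from every group, and refit. Show both analyses and each excluded fraction.

A maternal role is supported if the controls then match and the mutant differs from both. If the two defects strike at the same stage, further outcrossing or rescue is needed. This reasoning is borrowed from limited fly work, so check the controls before assuming that mice behave likewise.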